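Two microlitres is reportedly all the Qiagen EZ1 DNA extract that a rapid Nanopore sequencing preparation will tolerate. Pipette more to reach the recommended DNA mass, and your library may get worse. You are also adding elution buffer, whose sodium azide possibly inhibits the reaction.

Now consider measuring oxidised glutathione in blood. You remove a protective reagent with dichloromethane, then run an enzyme assay. Samples read about half what they should against unextracted standards, probably because dissolved solvent slows the enzyme. In both cases, something useful in one step seems to become a nuisance in the next.

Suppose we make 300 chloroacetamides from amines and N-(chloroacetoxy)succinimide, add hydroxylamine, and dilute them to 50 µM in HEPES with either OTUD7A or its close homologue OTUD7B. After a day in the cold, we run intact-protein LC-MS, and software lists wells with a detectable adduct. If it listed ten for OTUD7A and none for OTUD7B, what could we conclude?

Ask what else went into those wells. Nothing removed the hydroxylamine, so it follows the compounds just as buffer follows DNA and solvent follows blood extract. If it suppresses the protein's signal, adducts vanish too, and we announce selectivity that we never measured.

No analogy tells you which protein will suffer. It happens that OTUD7B loses signal with this quench, probably through destabilisation, while OTUD7A tolerates it. Nor can we borrow a volume cap or a substitute reagent, since neither is established here.

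So conclude nothing about selectivity yet. Compare each protein's absolute signal after a full incubation with DMSO, hydroxylamine, and quenched and unquenched amine-free mixtures. Rescreen OTUD7B unquenched, provided that blank leaves it mostly unmodified. Measure background in reagent-only wells, discard compounds that label more than once, and compare the two proteins using purified hits.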